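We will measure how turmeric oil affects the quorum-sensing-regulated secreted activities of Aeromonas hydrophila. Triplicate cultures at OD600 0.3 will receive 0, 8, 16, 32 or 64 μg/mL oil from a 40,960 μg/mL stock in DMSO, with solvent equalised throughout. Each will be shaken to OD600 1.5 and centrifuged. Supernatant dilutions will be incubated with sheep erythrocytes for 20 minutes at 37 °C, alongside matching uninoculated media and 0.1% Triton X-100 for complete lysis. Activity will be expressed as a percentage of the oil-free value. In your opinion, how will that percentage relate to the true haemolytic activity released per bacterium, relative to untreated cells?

Picture a bacterium at OD600 0.3 as the oil arrives. It meets about 0.16% DMSO in every flask, which it tolerates well, and the oil starts partitioning into its membranes within minutes. It then goes through a little over two doublings while autoinducer accumulates and secretion rises. About four fifths of the final biomass forms during exposure, so haemolysin released beforehand should contribute little.

Could the oil simply slow the cell down? At a fixed harvest time, fewer bacteria would masquerade as less secretion. Here, however, each culture is collected at OD600 1.5, so our cell has about the same number of neighbours and is at a similar growth stage. Only a marked change in cell size or viability would undo that, which is unlikely in cultures growing readily to the target. Centrifugation then gives it little time to alter what it has already released.

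The haemolysin next meets erythrocytes, accompanied by some residual oil. That oil might damage or protect their membranes, but your uninoculated media will reveal direct lysis. Protection would have to be potent to survive both uptake of oil by the bacteria and dilution of the supernatant, and nothing here suggests that.

I would expect your percentage to track the true relative haemolytic activity per bacterium reasonably closely. Subtract the matching blanks and compare dilutions in the responsive range, well below the Triton plateau. A reading of 40% would then mean roughly 40% as much activity released per cell, whether through reduced synthesis, secretion or proteolytic activation.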